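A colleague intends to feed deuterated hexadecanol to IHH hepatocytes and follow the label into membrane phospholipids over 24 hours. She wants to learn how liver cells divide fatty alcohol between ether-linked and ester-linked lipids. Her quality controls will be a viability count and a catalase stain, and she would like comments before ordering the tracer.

The ether bond is made by alkyl-DHAP synthase, which needs PEX7 to enter peroxisomes. Catalase doesn't, so her stain would pass cells lacking PEX7. One IHH-A5 stock has that defect, and hers may or may not.

She should stain for thiolase, another PEX7 cargo, and catalase, alongside HepG2 cells. Whatever appears, she should measure plasmalogens against control fibroblasts. HepG2 cells need that measurement too before replacing IHH, since they can have almost none. If only thiolase is diffuse, or plasmalogens are scarce, she should trace the label in control fibroblasts.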